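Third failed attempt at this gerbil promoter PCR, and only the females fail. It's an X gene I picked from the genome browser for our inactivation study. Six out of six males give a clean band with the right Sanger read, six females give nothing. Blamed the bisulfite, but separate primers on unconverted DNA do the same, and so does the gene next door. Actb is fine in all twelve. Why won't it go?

My best bet is that your sequence is on the Y, so the females have no template. Males get their X from their mothers, so a real X sequence should turn up in both sexes. Failure on unconverted DNA rules out bisulfite, inactivation doesn't stop ordinary PCR, and the neighbour failing too points to a whole male-specific segment.

There are two likely ways the browser misled you:

1. A piece of Y was assembled into the X or labelled as X. This happens with male reference animals, even when the assembly lists no Y, and can span megabases. Your Sanger read would still match perfectly, because it confirms the sequence without confirming its chromosome.
2. You picked the Y copy of an X/Y gene pair, annotated with its X partner's name. Suspect this especially on an unplaced scaffold, or with Kdm5c, Kdm6a, Ddx3x, Eif2s3x, Usp9x or Zfx.

Either way, I'd stop optimising this PCR and do the following:

1. Check the reference animal's sex and how the scaffold was assigned to X.
2. BLAST both genes' coding sequences against mouse, rat and any other gerbil assembly. A second, related gerbil copy among conserved X genes is probably the one you wanted.
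3. Map male and female whole-genome reads, public ones if available, and plot local depth relative to autosomes. True X has half depth in males and full depth in females. Treat female depth below about 30% of male depth as candidate Y. Mismapped X or repeat reads can lift real Y above that, so missing the cutoff wouldn't overrule your male-only PCRs. An abrupt switch along the scaffold suggests a misjoin.
4. Redesign against the true X promoter, putting the primers' 3' ends on X/Y differences. Test unconverted DNA from both sexes and sequence a female product before ordering bisulfite primers. Run Sry alongside to confirm the sample sexes.

If you can't find a convincing X copy, switch to a conserved X gene such as Hprt1, Pgk1 or Ar. That may suit the study better anyway, since genes with surviving Y partners often escape inactivation.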